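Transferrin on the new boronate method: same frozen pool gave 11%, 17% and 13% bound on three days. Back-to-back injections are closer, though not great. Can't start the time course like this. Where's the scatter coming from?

My best bet is loading buffer pH for the daily shifts, with incomplete regeneration or equilibration behind the back-to-back scatter. Boronate binding is sensitive to pH, and ammonium buffers lose ammonia on standing. Transferrin's own glycans may also bind weakly, making small changes matter more.

Use one tightly capped batch of buffer, checked daily to within 0.05 pH units, and hold the column at a fixed temperature, say 25 °C. After every run, use the recommended acid wash and at least ten column volumes of loading buffer, since leftover eluent suppresses binding. Discard the day's first injection, and use single-use aliquots, mixed and spun, to exclude freeze-thaw effects.

To locate the problem, inject one thawed aliquot five times with your present method, run a blank, then repeat with the wash and longer equilibration. Tighter results implicate the column cycle. A peak in the blank means carryover or a buffer step artifact, either of which can distort a small bound peak, so improve the wash or subtract the artifact and fix the integration windows. Varying total area suggests incomplete recovery or injection trouble. If you elute with less than about 400 mM sorbitol, see whether raising it increases the bound area. If scatter persists and you load in less than 100 mM ammonium acetate, try 100 mM, since too little salt may hurt repeatability.

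Then repeat on three days, aiming for agreement within about one percentage point. You can start the time course meanwhile by desalting and freezing each sample at -80 °C, then running them together in random order, bracketed by your pool.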